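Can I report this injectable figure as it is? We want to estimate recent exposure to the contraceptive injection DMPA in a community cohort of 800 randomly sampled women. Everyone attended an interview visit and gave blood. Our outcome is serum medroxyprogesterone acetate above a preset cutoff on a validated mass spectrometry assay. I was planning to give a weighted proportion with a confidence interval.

Yes. Injectables can be undercounted when women must volunteer what they use, and asking about each method by name sometimes doubles the reports. Evidence on that is mixed, so anyone relying on interviews should check it locally. Your outcome comes from serum, however, and does not depend on what anyone mentioned. Divide the summed weights of women above the cutoff by the summed weights of all women tested, and calculate an interval that reflects your sampling design. State the cutoff and call the result recent exposure.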